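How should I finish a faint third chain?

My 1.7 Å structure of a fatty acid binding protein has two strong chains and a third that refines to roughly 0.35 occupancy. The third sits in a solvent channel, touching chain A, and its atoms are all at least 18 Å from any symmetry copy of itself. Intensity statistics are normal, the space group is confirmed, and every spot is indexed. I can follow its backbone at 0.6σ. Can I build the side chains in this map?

A hasty model would give this chain full occupancy, inflating its B factors, or fill its faint side-chain density with waters. Avoid those errors and you can build in the map you have.

Ordinary building becomes unreliable when a chain at about 1/n occupancy overlaps its own symmetry mate. Two densities are then superimposed, and it helps to separate them in a temporary n-fold supercell, with REFMAC5 filling in the unmeasured reflections. Your chain is 18 Å from its nearest mate, so there is nothing to separate. A supercell would add model bias and no observations.

Stay in the measured cell. Build in Coot at a low contour, using the strong chains as guides, and refine with NCS restraints and one occupancy for the whole faint chain. Occupancy and B factors are correlated, so compare its B factors with those of the residues it touches. Add waters only where density and hydrogen bonds agree, matching their occupancy to the chain's if they depend on it. Finish by checking rotamers, difference density and R-free.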